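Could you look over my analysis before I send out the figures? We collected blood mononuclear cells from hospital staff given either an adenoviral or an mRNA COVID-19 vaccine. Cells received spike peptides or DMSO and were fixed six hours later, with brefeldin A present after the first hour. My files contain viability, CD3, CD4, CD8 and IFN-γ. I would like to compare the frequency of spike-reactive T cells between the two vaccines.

A hasty figure taken straight from the peptide wells would count spontaneous IFN-γ production and nonspecific staining as vaccine responses. Your matched DMSO wells deal with that, and the standard analysis is appropriate.

Subtraction becomes insufficient when cultures run for around a day. IFN-γ released by specific cells then recruits MAIT, γδ and NK cells into the response, only in the peptide wells, and those lineages must be removed before CD4 and CD8 gating. You fixed at six hours, within the early window when conventional T cells are the producers. Brefeldin A also held back secretion for most of that time. You therefore have no need to repeat the experiment with extra lineage markers.

Select live, single CD3+ lymphocytes, separate CD4 from CD8, and apply the same IFN-γ boundary to each person's paired wells. Express positive events as a percentage of their parent subset, then subtract the DMSO percentage from the peptide percentage. Compare those net values between vaccine groups, treating CD4 and CD8 separately.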